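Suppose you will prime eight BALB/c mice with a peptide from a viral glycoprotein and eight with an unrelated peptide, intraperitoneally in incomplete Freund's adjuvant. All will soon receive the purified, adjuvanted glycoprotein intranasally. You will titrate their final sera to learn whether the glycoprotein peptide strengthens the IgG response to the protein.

1. Would higher titers in the test group establish a benefit?

No. At least one unrelated peptide lowers these titers about threefold, making an unchanged response look increased. How many others do so is unknown.

2. What would separate those possibilities?

Prime another group with adjuvant alone and give it the full glycoprotein course. Compare log titers by ANOVA, with confidence intervals for each peptide's difference from that group.

3. When should you claim a benefit?

Claim it only when the test group exceeds both the adjuvant-only and unrelated-peptide groups.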